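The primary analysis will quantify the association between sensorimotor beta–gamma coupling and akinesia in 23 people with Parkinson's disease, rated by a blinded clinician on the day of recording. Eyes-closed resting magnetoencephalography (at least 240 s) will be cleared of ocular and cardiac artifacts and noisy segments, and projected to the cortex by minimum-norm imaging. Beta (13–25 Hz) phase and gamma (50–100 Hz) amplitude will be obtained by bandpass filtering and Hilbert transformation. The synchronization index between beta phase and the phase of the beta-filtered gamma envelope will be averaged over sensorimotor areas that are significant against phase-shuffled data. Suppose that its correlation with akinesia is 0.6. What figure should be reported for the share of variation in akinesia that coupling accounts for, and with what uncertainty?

Squaring 0.6 gives 0.36, but I want to check what the index responds to. It measures how consistently the gamma envelope follows beta phase. Amplitude is discarded, so power enters only through the signal-to-noise ratio. Could patients with stronger oscillations simply have cleaner phases? To explain the whole association, power would need strong links to both measures, for example about 0.77 with each. Resting sensorimotor beta is usually well resolved, and cortical power is not normally that tightly related to akinesia. Gamma is noisier, but the same demanding requirement applies. Some contribution is plausible and worth checking with a partial correlation, but a complete explanation is unlikely.

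Sharp beta waveforms can also produce this index without a separate gamma rhythm. That would alter the physiological interpretation while leaving the measured association intact.

What would I see with no relationship? Choosing areas against shuffled data raises the average index, but the choice never uses akinesia scores, so it should not manufacture a correlation. Chance alone would give an average R² of about 0.05, whereas r = 0.6 has p of about 0.002.

For the uncertainty, Fisher's transformation gives 0.693 with a standard error of 1/√20, or 0.224. The 95% interval for r is therefore about 0.25 to 0.81.

I would report that coupling accounts for 36% of the variance in akinesia in this sample, with an approximate 95% confidence interval of 6% to 66% and an adjusted R² of 33%. This describes an imprecisely estimated association and does not establish causation.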